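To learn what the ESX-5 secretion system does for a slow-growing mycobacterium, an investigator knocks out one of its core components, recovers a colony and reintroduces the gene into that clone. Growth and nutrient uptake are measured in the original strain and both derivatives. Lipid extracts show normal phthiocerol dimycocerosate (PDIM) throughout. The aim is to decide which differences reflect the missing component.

Start from survival. Core ESX-5 genes are normally essential unless the outer membrane leaks, so recovering knockouts enriches for leaky backgrounds. PDIM loss is only one route to leakiness, so normal lipids cannot clear them. Complementation returns the gene while retaining the background, so an unrelated leak should persist. Therefore, compare ampicillin–clavulanate inhibition areas for all three strains, at least in triplicate. If both derivatives are more sensitive than the parent, despite restored PE_PGRS secretion in the complemented strain, infer a probable secondary defect. Claim only phenotypes that complementation reverses, within that background.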